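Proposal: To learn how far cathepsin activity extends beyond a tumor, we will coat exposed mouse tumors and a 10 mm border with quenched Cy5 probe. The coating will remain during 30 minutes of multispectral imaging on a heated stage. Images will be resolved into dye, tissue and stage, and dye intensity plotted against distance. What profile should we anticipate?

Review: You are measuring the reach of a faint signal across an area covered with unspent reporter. Any unrelated light in the same channel broadens such a profile, because it matters most where true signal is weakest. Calcium imagers meet this in the wounded cochlea, where tissue brightens even without indicator, probably through cell shrinkage, and responses can seem to travel too far.

Because intact probe fluoresces, I expect a tumor peak on a shelf extending to the coating's edge. You could mistake the area you painted for a halo of enzyme activity.

Please add intact probe as a fourth component, since its emission can be shifted from the activated form's. Obtain it from a separate drop of probe on distant skin immediately after application, and obtain the activated spectrum from tumor at its maximum, correcting both for autofluorescence. Verify that they differ beyond replicate variation, then plot only activated probe against distance. Any remaining halo should shrink with a cathepsin inhibitor before you attribute it to the enzyme.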